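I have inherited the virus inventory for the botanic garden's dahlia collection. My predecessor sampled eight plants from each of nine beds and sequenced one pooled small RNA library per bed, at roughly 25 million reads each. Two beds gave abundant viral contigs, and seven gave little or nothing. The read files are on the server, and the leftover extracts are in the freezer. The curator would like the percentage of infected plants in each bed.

The usual shortcut would be to divide a strong bed's signal by eight, decide that one infected dahlia would have been obvious, and enter seven zeros. But that assumes similar yields from all infected plants. Viral small RNA reflects silencing activity as well as virus abundance, and similarly infected pools can differ by orders of magnitude. A quiet bed could be infected throughout, so I need individual tests to count anything.

First, I will check that each plant has its own unpooled extract left.

Next, I will list candidates from contigs in any library and from earlier local surveys, making sure my database includes recently described regional viruses.

I will map all nine libraries against each candidate, recording contigs, genome coverage and reads per million (mapped reads divided by total reads, times one million). Any two of a contig, over 200 reads per million and over 60% coverage will flag a virus. Falling short rules nothing out.

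Then comes the essential part, which is RT-PCR for every candidate on all nine pools, including the quiet seven. I will check primers against our assemblies, include positive and negative controls, and sequence the products, since host sequences can give convincing bands. Surprising positives get a fresh extraction.

Wherever a pool amplifies, I will test its eight plants separately and report positives divided by plants tested, with a binomial interval. Symptoms cannot substitute for this.

If the methods disagree, I will inspect read lengths. Plentiful, genome-wide reads of 21–22 nucleotides support active silencing, but sparse mixed lengths or a 24-nucleotide peak can also accompany infection.

Evidence on how often sequencing misses infections is thin, so my paired results will have to tell me for dahlias. RT-PCR itself shows RNA without proving replication. Any quiet bed I cannot test gets "not detected by small RNA sequencing; number infected undetermined," with no interval.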